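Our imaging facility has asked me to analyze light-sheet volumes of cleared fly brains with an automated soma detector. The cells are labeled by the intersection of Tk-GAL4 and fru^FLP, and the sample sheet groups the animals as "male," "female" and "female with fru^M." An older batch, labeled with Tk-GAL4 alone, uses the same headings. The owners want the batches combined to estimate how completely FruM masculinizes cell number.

The detail that stops me is fru^FLP, because that knock-in is a hypomorphic allele of the gene being tested. The newer masculinized females are fru^M/fru^FLP, while the older ones are fru^M/+. Sharing one fru^M copy does not make them equivalent. That copy specifies these neurons incompletely opposite a wild-type allele and completely opposite the fru^4-40 deficiency. I cannot assume that a hypomorph behaves like either, and better segmentation cannot settle it.

I will relabel every sample with its sex and both fru alleles, then report counts per hemibrain without pooling. I will also inspect the volumes for dim somata that the detector rejected.

For the sufficiency question, I will request fru^M/fru^4-40 females labeled through Otd-nls:FLPo, with cell identity confirmed by projections and FruM antibody. They should be imaged alongside females lacking fru^M and males of the +/+, +/fru^4-40 and fru^M/fru^4-40 genotypes. Then I can run an ANOVA with Tukey comparisons on properly defined groups. Until those brains arrive, I will not treat any low count as a limit on what FruM can specify.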